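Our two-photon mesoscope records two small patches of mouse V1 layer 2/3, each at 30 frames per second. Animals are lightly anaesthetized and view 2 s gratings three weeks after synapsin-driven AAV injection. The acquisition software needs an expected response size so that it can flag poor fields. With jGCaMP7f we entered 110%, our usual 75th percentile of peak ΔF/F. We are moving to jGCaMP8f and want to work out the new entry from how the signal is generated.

Each cell is visited only every 33 ms, which matters for so brief a signal. A spike's contribution decays roughly as A × exp(−t/τ), and contributions accumulate during a grating. jGCaMP8f raises A but shortens τ, so more fades before the next frame and probably before the next spike. Thus A alone cannot predict the recorded peak, and you need a ratio measured at matching stimulus and frame rate. Here that is about 0.4 (0.85 for jGCaMP8m, 1.9 for jGCaMP8s). Enter 110% × 0.4, roughly 45%, and verify it in healthy mice.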